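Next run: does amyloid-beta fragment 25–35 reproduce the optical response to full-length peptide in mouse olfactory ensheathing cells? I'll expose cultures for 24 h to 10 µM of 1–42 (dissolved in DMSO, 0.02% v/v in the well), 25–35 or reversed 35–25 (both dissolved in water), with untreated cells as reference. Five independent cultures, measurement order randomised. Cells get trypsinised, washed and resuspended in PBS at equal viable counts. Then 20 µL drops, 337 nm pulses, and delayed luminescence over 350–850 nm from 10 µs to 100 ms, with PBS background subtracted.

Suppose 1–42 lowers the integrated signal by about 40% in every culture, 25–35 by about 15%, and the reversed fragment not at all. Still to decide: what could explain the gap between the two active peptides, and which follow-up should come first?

Besides peptide length, the 1–42 wells differ from all the others in containing DMSO, so any solvent effect survives comparison with untreated cells. To explain the gap, however, DMSO would have to remove roughly a quarter of the signal. At 0.02%, well below commonly tolerated levels and washed away before measurement, that is very unlikely. The dilution deserves a check, since it implies an implausibly concentrated 50 mM stock, but even a usual 5 mM stock would give only 0.2%.

Equal viable counts also do not guarantee equal material in each drop, because dead cells or adherent peptide could absorb or emit light, and a PBS blank would not correct for that. Washing removes most free peptide and fine debris, and the remainder is unlikely to attenuate light by tens of percent across so small a drop.

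The larger difference is that equal molarity does not mean equal amounts of active assemblies. The two peptides aggregate at different rates into different structures, with different membrane binding and uptake. The inactive reversed peptide supports a sequence-specific effect of 25–35.

The likeliest reading is therefore a real difference in activity: the fragment partly reproduces the response, probably because of its aggregation state or missing residues. The first follow-up should be a dose series of both peptides, fresh and pre-aggregated, with assembly checked by thioflavin T and electron microscopy and DMSO matched throughout. If the fragment reaches 40%, the gap reflects potency or preparation, whereas a lower plateau would implicate the missing sequence.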